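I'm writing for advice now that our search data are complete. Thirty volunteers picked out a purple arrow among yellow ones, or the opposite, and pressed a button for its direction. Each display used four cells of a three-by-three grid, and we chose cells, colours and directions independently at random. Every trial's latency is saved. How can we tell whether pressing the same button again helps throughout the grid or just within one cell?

Most people would first split trials by whether the last button and cell repeated. That can make priming look wholly local, although older presses may help in other cells. The possibility rests on little evidence so far, and this plan tests it.

Label eight lags before cleaning the data. At each, record button match R_k (+0.5 or −0.5), colour match, target separation d_k and the current target cell's earlier content (target, distractor or empty). Regress latency on button match, content, their interaction and colour across all lags, with effects varying by volunteer.

Above all, estimate the other-cell benefit for lag one and for a predeclared later window, then contrast them. Both must rule out meaningful help before you declare priming local.

To measure reach, exchange the button terms for H = Σ R_k λ^(k−1) g(d_k), with retention λ between zero and one. Compare whole-grid (g = 1), own-cell-only and graded (g = exp(−d/σ)) rules using AIC from individual maximum-likelihood fits. Check that the winner predicts unused blocks and follows the observed benefits across lags.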